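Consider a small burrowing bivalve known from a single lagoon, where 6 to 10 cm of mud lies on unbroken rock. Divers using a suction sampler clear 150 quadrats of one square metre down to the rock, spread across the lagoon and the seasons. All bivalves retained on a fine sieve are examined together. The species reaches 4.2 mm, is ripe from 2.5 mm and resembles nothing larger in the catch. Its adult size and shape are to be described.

These measurements can be used directly. A collection of small, mature shells can understate full-grown size when the sampler leaves deeper sediment untouched or covers too little ground to meet scarce large animals. Here the mud ends at rock, and its whole thickness was removed over a wide area. There is no deeper layer to hide in, and 150 well-spread square metres give ample opportunity to find uncommon individuals.

The standard procedure therefore applies. Measure the length, height and width of intact shells with a calibrated microscope, and draw a length-frequency histogram for each season. Plot height/length and width/length against length, and describe the adult outline from the largest size classes, noting how the young differ. Figure a small, a medium and a large shell at one scale.

The account can then state that the species is small, attaining 4.2 mm, with ripe gonads from 2.5 mm. Record the sediment thickness, mesh and total area alongside these values. No additional collecting with heavier equipment is needed.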